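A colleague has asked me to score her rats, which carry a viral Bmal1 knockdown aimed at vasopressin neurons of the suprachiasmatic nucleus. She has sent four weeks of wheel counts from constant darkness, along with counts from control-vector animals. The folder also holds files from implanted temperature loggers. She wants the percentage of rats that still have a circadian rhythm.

One periodogram across the month could count a rat as rhythmic long after its rhythm had gone, because early cycles can carry the peak. Mice lacking Bmal1 in vasopressin neurons are my warning. They usually retain faint home-cage rhythms, yet most stop running rhythmically after 10–20 days in darkness. I can't assume wheels bolster a weak clock, even though assays can agree on period in strongly rhythmic mutants.

I'll run chi-square periodograms for each rat on days 1–10 and 19–28, then find any breakdown on its actogram. Controls must pass in those same short windows, and knockdown rats must still run enough to score.

Temperature gets identical treatment. If it keeps cycling while running loses its pattern, I'll suspect an output-specific defect. If both fade, we need rats without wheels to separate wheel access from time in darkness.

The mouse findings vary among labs and may not extend to rats, so her records must decide. She'll get a percentage for each window and readout, with confidence intervals.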